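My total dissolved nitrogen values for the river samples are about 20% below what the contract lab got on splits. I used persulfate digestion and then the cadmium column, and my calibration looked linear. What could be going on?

My best bet is incomplete conversion to nitrate during digestion, followed by poor reduction on the cadmium column. A linear calibration rules out neither, especially if your standards were undigested nitrate in water.

1. The digestion may be falling short. Old persulfate or high dissolved organic carbon leaves too little oxidant. Use fresh, low-nitrogen alkaline persulfate, allow 30 to 60 minutes at 121 °C, and dilute carbon-rich samples. Cap immediately after adding reagent so ammonia can't escape, and neutralize acid-preserved samples first.

2. The digest may be suppressing the column response. The wrong pH or leftover oxidant can impair reduction while clean standards look fine. Check that the buffered digest is near pH 8.5, and digest your calibration standards too. Compare equimolar nitrate and nitrite, and recopperize if efficiency is below about 90%.

3. The standard or calculation may be off. Omitting the dilution from adding 1 mL of reagent to 4 mL of sample gives exactly 20% low. Also check for oversubtracted blanks, and test your stock against an independent standard.

4. The splits may have been treated differently. Confirm that the lab measured dissolved nitrogen with the same filtration and storage, since including particles would raise their result.

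You can separate these in one batch. Digest a blank, an independent nitrate standard, glycine or nicotinic acid at the same nitrogen level, and a river sample both neat and diluted twofold. Spike part of the finished river digest with nitrate. Good nitrate but poor organic recovery points to digestion, while a low spike recovery points to the column or matrix. If the spike is fine but dilution raises the corrected result, you're running out of oxidant. If everything is equally low, check the stock and arithmetic.

Should all of that pass, send the contract lab a blind certified reference containing organic nitrogen and run it yourself, because the bias could be theirs.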